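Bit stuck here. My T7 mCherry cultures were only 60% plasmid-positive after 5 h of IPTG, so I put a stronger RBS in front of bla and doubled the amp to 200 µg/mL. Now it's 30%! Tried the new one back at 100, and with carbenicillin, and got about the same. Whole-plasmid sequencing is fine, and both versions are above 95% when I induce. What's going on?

The stronger RBS most likely backfired by adding burden. Once IPTG slows the producers, making extra β-lactamase slows them further, and plasmid-free cells take over. Antibiotic breakdown probably matters little, since both versions tend to clear even carbenicillin before most production happens.

I'd go back to the original RBS or a weaker one, which may need only 20 µg/mL amp, plates included. Try 0.1 mM IPTG at 25 °C too, to ease the burden. For longer selection, switch to kanamycin at 50 µg/mL, or wash the starter and resuspend in fresh carbenicillin medium at induction.

To check, grow and induce both versions with and without amp, then compare counts on selective and plain agar at 5 h. A similar gap without amp points to burden, while a smaller one means selection contributes.

Induced T7 cells also plate poorly, so colony counts can exaggerate the loss. Check the red fraction by microscopy or flow cytometry, and judge fixes by mCherry yield.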